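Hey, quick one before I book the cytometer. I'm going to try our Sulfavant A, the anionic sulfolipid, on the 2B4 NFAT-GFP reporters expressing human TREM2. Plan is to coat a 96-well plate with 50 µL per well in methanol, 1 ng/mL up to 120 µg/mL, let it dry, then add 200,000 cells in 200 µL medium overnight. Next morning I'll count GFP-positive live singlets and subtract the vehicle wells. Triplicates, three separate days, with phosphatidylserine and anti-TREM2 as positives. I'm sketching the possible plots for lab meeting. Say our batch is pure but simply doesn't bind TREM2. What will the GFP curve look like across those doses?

A reporter cell arrives after the methanol has evaporated and settles onto the coating within the first hour. At the top dose, that coating contains 6 µg of lipid, which would give 30 µg/mL, or roughly 35 µM, if it all lifted into the medium. The cell thus spends the night against an anionic film, with some lipid probably entering its membrane.

Could that contact switch on GFP without TREM2 binding? NFAT needs sustained calcium signalling to stay in the nucleus long enough for GFP to accumulate. A brief disturbance during pipetting or settling will not supply that, and a negatively charged surface has no obvious means of clustering the cell's signalling receptors. Detergent-like damage could admit calcium, but a lipid with two long saturated chains tends to remain in films or aggregates, and serum proteins will bind some of what escapes. A convincing false curve would require many cells to leak for hours while remaining healthy enough to make GFP and pass the live gate, which is unlikely.

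The cell could also meet dying neighbours, whose exposed phosphatidylserine can stimulate TREM2. Any death from overnight crowding is shared by the vehicle wells and subtracted. An additional signal would need substantial lipid-induced killing, which is not expected here and would show as a falling live fraction at the highest doses. By morning the typical cell should be alive and unstimulated, and harvesting is too brief to generate new fluorescent GFP.

The plot to sketch for a pure, non-binding batch is a flat line at about zero after vehicle subtraction, from 1 ng/mL to 120 µg/mL, with small scatter on either side. Phosphatidylserine and plate-bound anti-TREM2 should stand clearly above it.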